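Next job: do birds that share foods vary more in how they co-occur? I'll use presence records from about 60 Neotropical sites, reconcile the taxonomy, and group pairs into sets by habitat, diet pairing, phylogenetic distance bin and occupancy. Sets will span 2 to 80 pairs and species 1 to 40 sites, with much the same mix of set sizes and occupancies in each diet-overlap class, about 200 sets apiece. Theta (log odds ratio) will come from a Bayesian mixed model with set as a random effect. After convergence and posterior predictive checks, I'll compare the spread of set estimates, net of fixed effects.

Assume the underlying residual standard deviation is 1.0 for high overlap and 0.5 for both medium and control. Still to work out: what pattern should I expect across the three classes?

Sets with few pairs or rare species will be pulled hardest towards the mean. Could that create a difference in spread by itself? It would need one class to hold more of the poorly informed sets, and all three have much the same mix of sizes and occupancies. Shrinkage will therefore affect the numerical spreads without changing their order.

With about 200 sets per class, sampling error on each standard deviation is roughly 5%, far smaller than the assumed twofold difference. The spreads of the point estimates need not equal 1.0 and 0.5, though. With one shared random-effect variance and an illustrative standard error of 0.5 per set, they would be roughly 0.75 and 0.47, approaching the underlying values as information improves.

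I should expect high overlap to show clearly the widest spread, roughly one and a half to two times the others, with medium and control about equal. All will centre near zero after fixed effects are removed, but birds sharing foods will extend further towards both aggregation and segregation.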